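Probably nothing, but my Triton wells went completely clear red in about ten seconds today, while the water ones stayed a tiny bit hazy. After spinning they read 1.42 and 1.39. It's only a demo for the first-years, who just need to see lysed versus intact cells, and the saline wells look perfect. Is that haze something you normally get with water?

Yes, that's normal. Water bursts the cells but leaves their empty membranes, called ghosts, which scatter a little light. Triton dissolves the membranes as well, so those wells clear almost at once. Your readings of 1.42 and 1.39 are only about 2% apart, so both released essentially the same amount of hemoglobin.

The demo is fine as it is. If you hold the plate over printed text before spinning, the first-years should be able to read through the lysed wells but not the cloudy saline ones.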